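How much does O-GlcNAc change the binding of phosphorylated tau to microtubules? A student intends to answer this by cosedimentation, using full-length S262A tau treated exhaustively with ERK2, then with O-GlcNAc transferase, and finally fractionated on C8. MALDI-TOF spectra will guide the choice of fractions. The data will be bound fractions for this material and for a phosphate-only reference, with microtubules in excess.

If a fraction f carries sugar, measured binding is fB₁ + (1 − f)B₀, where B₁ and B₀ describe tau with and without sugar. The observable difference is therefore f(B₁ − B₀), so f should be large.

Glycosylation is incomplete, even with the roughly 1.4-fold boost from prior phosphorylation. C8 raises f for unphosphorylated tau, but limited evidence shows no enrichment by MALDI-TOF after phosphorylation.

For verifiable enrichment, then, glycosylate, fractionate, recycle the poor fractions, and apply ERK2 last. Total phosphate barely changes. Confirm sugar content and the relevant phosphorylation sites, then measure binding.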